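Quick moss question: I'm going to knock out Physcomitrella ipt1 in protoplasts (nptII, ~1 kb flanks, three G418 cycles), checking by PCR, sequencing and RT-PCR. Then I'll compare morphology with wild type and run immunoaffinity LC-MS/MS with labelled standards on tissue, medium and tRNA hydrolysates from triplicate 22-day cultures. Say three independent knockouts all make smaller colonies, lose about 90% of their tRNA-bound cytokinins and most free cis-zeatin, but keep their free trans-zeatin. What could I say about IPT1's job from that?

The first thing I'd weigh is whether transformation itself could produce this pattern, since regenerated moss can be polyploid or carry stray insertions. That could shrink the colonies of one line, but it is very unlikely to give three independent lines the same selective loss of the very modification this enzyme family makes.

I'd also ask whether smaller or developmentally delayed cultures could distort the measurements. With free cytokinins normalised to biomass and bound forms to the amount of tRNA, a growth difference would have to cut tRNA modification tenfold while sparing trans-zeatin, which is implausible. Your labelled standards correct for recovery, and the medium samples will show whether the missing cis-zeatin was simply secreted. The usual chromatographic separation of the two isomers takes care of their identical masses.

The real limit concerns the growth phenotype. Isopentenylation of A37, next to the anticodon, helps translation as well as supplying cytokinin when tRNA is degraded. The knockout removes both functions, and impaired translation could easily be enough to make colonies smaller. That leaves the biochemical conclusion intact, but prevents you from blaming poor growth specifically on hormone shortage.

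You could say that IPT1 is required for most tRNA-bound cytokinin, consistent with its being the main tRNA isopentenyltransferase under these conditions, and that it is needed for normal colony growth. The parallel loss of free cis-zeatin strongly supports turnover of modified tRNA as the main source of that pool. Free trans-zeatin is maintained without IPT1, which points to a separate supply, possibly independent of tRNA, although other IPTs and the remaining 10% of modified tRNA mean you haven't proved that last part. If you want to explain the small colonies, testing rescue with added cytokinin is a sensible next step.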